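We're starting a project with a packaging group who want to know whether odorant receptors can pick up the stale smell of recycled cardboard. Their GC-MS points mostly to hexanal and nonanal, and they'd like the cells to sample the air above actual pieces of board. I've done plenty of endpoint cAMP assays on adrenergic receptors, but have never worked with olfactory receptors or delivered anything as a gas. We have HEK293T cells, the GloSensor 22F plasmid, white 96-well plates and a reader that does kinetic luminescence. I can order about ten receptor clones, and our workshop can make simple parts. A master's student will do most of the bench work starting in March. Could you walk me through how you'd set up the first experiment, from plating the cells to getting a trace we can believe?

Start with pure aldehyde vapors, then move to board once a receptor works. Order Rho-tagged clones, including human OR2W1 and rat and mouse I7, plus RTP1S, since most odorant receptors reach the surface poorly without help.

Seed 20,000 cells per poly-D-lysine-coated well. Next day, transfect about 50 ng receptor, 20 ng 22F and 10 ng RTP1S per well, including receptor-free controls. After 24 hours, rinse and load with 50 µL of HBSS/HEPES containing 4% GloSensor reagent for two hours, dark, at room temperature. Keep that volume in every well during exposure. A thinner layer shortens the odorant's path but can weaken the response, possibly by stressing cells or leaving less reporter substrate. Have your student first confirm responses to liquid aldehydes at 1 to 300 µM, with 10 µM forskolin checking the reporter.

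For vapor, read a baseline, pipette 25 µL portions of fresh aldehyde in mineral oil (0.001 to 1%) between the wells, cover with a clear lid and read every 90 seconds for 20 minutes. Vapor spreads, so use one condition per plate, blanks first, and air the reader afterward.

For board, have the workshop make an airtight metal box. Let pieces equilibrate inside, add the open plate for five to ten minutes, then read immediately. Compare stale board, acceptable board and an empty box.

Believe a baseline-normalized trace that is receptor-dependent, rises with dose and repeats on three days. If only aldehyde-spiked board responds, sensitivity is probably limiting, so try more board, warmed while sealed and cooled before exposure.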